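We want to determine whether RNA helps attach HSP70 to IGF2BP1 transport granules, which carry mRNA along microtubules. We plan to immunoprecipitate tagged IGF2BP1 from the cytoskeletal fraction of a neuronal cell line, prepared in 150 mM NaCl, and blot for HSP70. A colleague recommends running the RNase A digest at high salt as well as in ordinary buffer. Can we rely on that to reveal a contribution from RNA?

Begin with what produces the band. HSP70 appears whenever enough connections survive to keep it with the bait through the washes. RNase lowers the signal only if it cuts the relevant RNA and the remaining connections cannot hold. An unchanged band therefore does not establish that RNA plays no part.

This matters in practice. With overexpressed CERKL, including in cytoskeletal fractions, HSP70 survives digestion at 150 mM NaCl and survives high salt alone, but binding falls when digestion takes place at high salt. Conceivably salt uncovers sheltered RNA, though it could instead break contacts that hold the proteins together after cleavage.

Either way, the design must vary salt and enzyme separately. Its success with IGF2BP1 is less certain, since even CERKL complexes differ: eIF3B stays through high-salt digestion, as does HSP70 on the C125W mutant. Your granules might also need another salt range. The steps follow from this reasoning.

1. Divide one cytoskeletal preparation among six tubes, so that all begin with the same complexes.
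2. Bring two each to 150, 450 and 600 mM NaCl before adding enzyme, so that digestion occurs at the salt being tested.
3. Add RNase A to 100 µg/mL in one tube of each pair and buffer to the other, which measures the effect of salt alone.
4. Incubate identically, immunoprecipitate, and blot for both proteins.
5. Divide HSP70 by IGF2BP1 to correct for bait recovery, then divide each digested value by its matched undigested value.

A ratio clearly below one at 150 mM establishes RNA dependence without further work. If the undigested high-salt tubes lose HSP70, repeat at an intermediate concentration. Ratios near one throughout support RNA independence under these conditions, without proving direct contact.

Run all six tubes, and if HSP70 falls only where enzyme and high salt meet, report its attachment as RNA-dependent at high salt.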